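Can a bacterium remember being shaken? In effect, yes. Acinetobacter baumannii from an unshaken starter culture lays down much more biofilm on glass than cells from a shaken one, even after dilution to equal density, probably because accumulated chemical signals prime it to attach. More generally, equalising cultures at the start of an experiment doesn't equalise their pasts.

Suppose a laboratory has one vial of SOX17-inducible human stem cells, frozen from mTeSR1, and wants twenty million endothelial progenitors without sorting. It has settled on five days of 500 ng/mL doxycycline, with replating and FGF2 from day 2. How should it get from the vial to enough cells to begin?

The expansion is this laboratory's starter culture, a preparatory stage whose influence can survive into the procedure proper. Here the influential choice is the medium rather than shaking, and the explanation is unknown. Simply continuing in mTeSR1 is likely to leave only 50–65% of the product positive for both endothelial markers, CD31 and CD34.

Expanding in albumin-free E8 can lift that to around 90%. Thaw with overnight Y-27632, allow recovery in the familiar medium, and then grow the cells in E8 for about three passages before inducing. Because the gain is documented in only one line, convert some unswitched cells alongside and compare both markers on the same day.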